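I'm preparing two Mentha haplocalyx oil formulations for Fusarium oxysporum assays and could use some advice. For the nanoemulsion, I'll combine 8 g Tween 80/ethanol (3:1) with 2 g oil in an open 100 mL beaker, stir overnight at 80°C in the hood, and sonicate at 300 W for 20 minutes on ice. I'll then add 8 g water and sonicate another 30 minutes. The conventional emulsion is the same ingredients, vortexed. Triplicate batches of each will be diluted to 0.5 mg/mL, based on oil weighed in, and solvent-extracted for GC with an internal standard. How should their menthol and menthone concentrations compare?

The nanoemulsion should contain substantially less menthol and menthone than the vortexed emulsion, despite the same nominal 0.5 mg/mL, and its menthone-to-menthol ratio will probably be lower.

The cause is the overnight stir at 80°C in an open beaker. Although both compounds boil above 200°C, their vapour pressures at 80°C are roughly several hundred pascals to a kilopascal. You have only 2 g of oil in a shallow, stirred layer, with hood air removing vapour for many hours. Tween 80 will slow evaporation but cannot prevent it. Most of the ethanol will go, along with much of the oil, with menthone leaving faster than menthol. Sonication on ice should be a minor loss by comparison.

Diluting by the weight originally added carries this deficit into your assays, so the nanoemulsion could look weaker against Fusarium simply because it delivers less oil. Mix in a sealed vessel at room temperature, keep the sonication cold and covered, and use the GC results to confirm matching doses.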